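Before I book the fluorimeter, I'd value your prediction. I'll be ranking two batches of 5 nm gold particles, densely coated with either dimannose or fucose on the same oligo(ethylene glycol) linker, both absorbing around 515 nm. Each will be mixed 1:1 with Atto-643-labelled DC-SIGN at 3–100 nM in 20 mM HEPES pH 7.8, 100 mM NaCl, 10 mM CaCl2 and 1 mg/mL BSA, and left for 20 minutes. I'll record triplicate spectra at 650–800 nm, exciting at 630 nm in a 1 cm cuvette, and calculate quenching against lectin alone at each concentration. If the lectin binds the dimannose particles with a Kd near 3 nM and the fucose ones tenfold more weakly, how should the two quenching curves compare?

The dimannose curve should lie above the fucose curve throughout, rising early and flattening while fucose is still climbing. They should be easiest to distinguish at about 3–30 nM.

With equal concentrations of the partners, I need to allow for depletion, so for simple 1:1 binding the bound fraction f follows Kd = C(1 − f)²/f. At 3, 10, 30 and 100 nM, a Kd of 3 nM gives roughly 38%, 58%, 73% and 84% bound. A Kd of 30 nM gives roughly 8%, 21%, 38% and 58%. With the same core and linker, bound lectin should be quenched about equally well on either particle, so the signals should follow those fractions, scaled by that efficiency.

How much dimming could the gold cause without recognition? Its extinction coefficient is roughly 10⁷ M⁻¹ cm⁻¹ at the plasmon peak, and several times lower at your excitation and emission wavelengths. At 100 nM, I'd estimate an absorbance of 0.1–0.2 there, removing perhaps 20–35% of the remaining fluorescence. At 10 nM, the loss is only a few percent. Both batches share that attenuation, so it lifts both curves and narrows the gap at the top without changing their order. You would correct for it when fitting absolute Kd values, but the ranking doesn't depend on doing so. Nonspecific sticking should be slight, given the dense glycol and sugar coating and about 15 µM BSA, at least a 150-fold excess over lectin.

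So I'd book the instrument. Expect dimannose to quench roughly four times as much as fucose at 3 nM and nearly twice as much at 30 nM, with the curves drawing closer by 100 nM.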